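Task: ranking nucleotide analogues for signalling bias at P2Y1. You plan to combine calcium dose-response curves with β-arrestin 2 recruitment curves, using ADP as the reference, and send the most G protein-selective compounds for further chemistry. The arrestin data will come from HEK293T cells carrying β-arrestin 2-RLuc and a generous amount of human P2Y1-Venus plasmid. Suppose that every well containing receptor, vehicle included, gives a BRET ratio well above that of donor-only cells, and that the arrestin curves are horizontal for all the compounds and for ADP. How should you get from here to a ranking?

The telling detail is that the vehicle wells already sit far above the donor-only cells. Highly expressed P2Y1-Venus recruits β-arrestin 2 before any ligand is added, and this hides the agonist response. Entering these flat curves as zero efficacy would make compounds look G protein-selective whether or not they recruit arrestin. With ADP also flat, you have no reference from which to calculate bias.

The raised baseline persists when apyrase degrades ADP in the medium, so it probably reflects spontaneous receptor activity, though locally released nucleotides could contribute. Expressing less receptor works in either case.

1. Hold the arrestin plasmid constant. Transfect the receptor plasmid at your present amount, at one tenth and at one hundredth. Include cells with tagged arrestin alone.

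2. Check that donor luminescence stays constant across the transfections.

3. At each level, add vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2179 to separate wells. Read BRET after 15 minutes.

4. Subtract the arrestin-alone ratio from the vehicle ratio to judge the baseline. Subtract the vehicle ratio from each ligand's ratio to judge its response.

5. Confirm masking by looking for two things: the high baseline falls with MRS2179, and an ADP response appears with less receptor plasmid. Expect the MRS2179 response to disappear at low expression.

6. Repeat the transfection and choose the level with the clearest reproducible ADP rise.

7. Rerun all the analogue curves at that level, with ADP on every plate.

A detectable rise does not guarantee that an agonist's full effect has been recovered, so report responses relative to ADP at the stated expression level. Keep the high level for any inverse agonist work, leave the original flat curves out of the calculation, and build the bias ranking from the new ones.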